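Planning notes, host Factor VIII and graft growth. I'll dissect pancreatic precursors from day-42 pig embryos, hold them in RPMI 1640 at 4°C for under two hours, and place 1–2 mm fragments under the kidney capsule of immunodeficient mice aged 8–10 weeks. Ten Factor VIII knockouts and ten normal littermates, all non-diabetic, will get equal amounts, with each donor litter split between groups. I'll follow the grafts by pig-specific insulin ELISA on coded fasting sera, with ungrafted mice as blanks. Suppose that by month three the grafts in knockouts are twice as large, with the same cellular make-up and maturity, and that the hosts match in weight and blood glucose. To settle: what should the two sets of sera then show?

Beta cells release insulin according to the glucose they see, and the pig-specific ELISA counts only the graft's contribution. Serum pig insulin therefore reflects roughly the number of grafted beta cells multiplied by the output of each. Could output per cell differ enough to obscure size? That would most plausibly need a difference in glucose or maturity, and both match here. Equal cellular make-up means twice the tissue holds twice the beta cells, and equal host weight gives similar dilution.

Knockout sera should therefore contain roughly twice as much pig insulin as littermate sera, with scatter between animals. Ungrafted mice should read at background, and blood glucose should stay normal throughout.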